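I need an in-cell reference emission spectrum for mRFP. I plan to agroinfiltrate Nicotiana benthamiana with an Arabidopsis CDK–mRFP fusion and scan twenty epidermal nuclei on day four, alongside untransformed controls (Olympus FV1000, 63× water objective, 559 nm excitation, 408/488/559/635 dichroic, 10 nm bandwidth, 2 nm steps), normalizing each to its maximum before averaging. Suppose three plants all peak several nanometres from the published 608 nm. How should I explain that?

My first thought is whether the fusion or the nucleus could really change the emission. The mRFP chromophore is buried in its barrel, and neither a tethered kinase nor near-neutral nuclear pH should move it much. Chlorophyll is another candidate, but it emits mainly around 680 nm and beyond, so it would lift the red tail more than move the peak, and the untransformed leaves will reveal it.

Then I follow the light to the detector. It has to pass through the 408/488/559/635 dichroic, which reflects a band around 635 nm whether or not that laser is on. Such a band is roughly tens of nanometres wide, so transmission could start falling near 620 nm, right on the red side of the mRFP peak. Is that enough? The peak is broad, with intensity changing by only a few percent within several nanometres of the top. A modest slope or ripple in transmission can therefore move the maximum that far, and the 10 nm window spreads the notch's influence closer still. Falling detector sensitivity towards the red pushes the same way, and wavelength calibration could add an offset in either direction. I'd expect a slightly blue-shifted peak with a dip or missing shoulder near 635 nm.

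Every nucleus shares this distortion, so normalizing, averaging and agreement among three plants won't remove it. Nor will subtracting the untransformed background.

I'd explain the offset as most likely instrumental, chiefly from the dichroic, and wouldn't attribute it to the CDK or the nuclear environment. I'd rescan the same nuclei through a neutral beamsplitter such as the 20/80, check the wavelength scale with reflected laser lines, and scan free mRFP under identical settings. The original curve can still serve for unmixing with that exact configuration, but a transferable spectrum needs correction for the instrument's response.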